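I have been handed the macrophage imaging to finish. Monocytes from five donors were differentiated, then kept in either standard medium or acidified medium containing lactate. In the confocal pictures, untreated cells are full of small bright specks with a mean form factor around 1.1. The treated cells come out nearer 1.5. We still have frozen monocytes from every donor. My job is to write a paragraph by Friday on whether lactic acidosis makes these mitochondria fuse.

First I need to find out whether the mitochondria got bigger or smaller, using something other than these shape scores. Form factor is perimeter²/(4π × area), so my control specks are almost at its floor of 1. Nearly any change would lift them. A short rod can give 1.5, but so can a round body pinching off a small bud, and the confocal may blur the neck.

I will thaw cells and fix both conditions for transmission electron microscopy on the culture day used for confocal imaging. For about 100–150 mitochondria per condition, spread across donors, I will record the greatest edge-to-edge distance. Sections cut at arbitrary angles, so I need full distributions alongside donor means.

Smaller profiles would support fragmentation despite the higher score. Longer profiles, with continuous tubules in the raw images, would support elongation. Meanwhile, I can inspect the top-scoring objects for buds and clumps.

Friday's paragraph can say only that the mitochondria became less circular, which could reflect either elongation or budding during fission.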